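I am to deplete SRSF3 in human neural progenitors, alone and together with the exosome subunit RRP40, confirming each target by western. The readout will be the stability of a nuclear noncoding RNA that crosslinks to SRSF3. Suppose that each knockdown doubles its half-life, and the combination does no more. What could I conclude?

I would be inferring one particular role from the absence of a whole protein. Its other contributions vanish at the same time, so the role can look larger than it is. I remember this from a yeast retrotransposon: eliminating integrase costs more recombination than disabling its active site, because the protein also helps without catalysing anything.

My tempting conclusion is that bound SRSF3 recruits the exosome. But if SRSF3 merely keeps the pathway supplied with parts, I would get the same stabilization and the same lack of additivity. Crosslinking wouldn't distinguish the two.

In HeLa, SRSF3 knockdown does lower such parts, namely RBM7, ZCCHC8 and MTR4 of the adaptor NEXT. I don't know that progenitors behave alike, so I'll probe every sample for all three, against diluted control lysate, and measure a promoter upstream transcript as a test of NEXT function. Until those prove unchanged, I can say only that SRSF3 promotes this RNA's turnover, possibly by maintaining the decay machinery.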